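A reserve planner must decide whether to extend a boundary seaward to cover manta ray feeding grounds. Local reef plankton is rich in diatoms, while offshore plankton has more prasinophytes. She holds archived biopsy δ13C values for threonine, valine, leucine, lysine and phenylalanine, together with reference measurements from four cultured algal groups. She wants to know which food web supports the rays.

Ordinarily one classifies on shared columns, wrongly assuming that published separation carries over. Algae imprint isotope offsets on essential amino acids, and animals inherit them nearly unchanged. Each measurement is therefore baseline plus offset, and subtracting the sample's panel mean cancels the baseline. Omitting an acid, however, deletes a direction along which sources may differ. Diatoms and prasinophytes need isoleucine's direction, whereas all four groups withstand losing lysine's, on one library's evidence.

Hence she should recentre and cross-validate culture discriminants with and without isoleucine. If that pair collapses, these assignments cannot guide her boundary until isoleucine is measured.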